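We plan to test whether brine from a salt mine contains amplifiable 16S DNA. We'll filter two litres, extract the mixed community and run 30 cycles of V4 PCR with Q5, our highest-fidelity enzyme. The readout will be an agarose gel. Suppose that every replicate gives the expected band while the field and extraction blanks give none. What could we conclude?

You have chosen an enzyme on one measure of accuracy, which leaves other kinds of error open. In mixed 16S reactions, unfinished copies prime on related genes, and high fidelity doesn't ensure that these chimeras are rare. When the products are sequenced, they can pass for additional organisms.

Your reactions may well make them too. However, a 16S chimera can form only if 16S templates are already there, and their presence is all you are asking about. Keep Q5 and run the gel as planned. With clean blanks, that result would support the conclusion that the brine contains amplifiable 16S DNA.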